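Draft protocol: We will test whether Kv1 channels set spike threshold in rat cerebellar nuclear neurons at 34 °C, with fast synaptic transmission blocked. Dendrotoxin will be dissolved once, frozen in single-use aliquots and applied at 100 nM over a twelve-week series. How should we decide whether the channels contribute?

Comments: One preparation must stay the same through a long wait, yet cold does not halt every change. Troponin introduced into permeabilised heart muscle can apparently gain phosphate during a chilled night, probably from kinases left in the tissue.

Here the toxin does the waiting, and any weakening would make the channels look dispensable. Properly frozen dendrotoxin may indeed lose potency within weeks, although the evidence is thin and the cause unknown.

1. Log aliquot age and aim to replace stock within four weeks.
2. Before accepting a null, especially from older stock, confirm that the batch increases spontaneous inhibitory currents in Purkinje cells, or repeat with fresh toxin.
3. Inject current to restore the control interspike voltage before comparing spikes, since threshold may fall only 1.5 to 4 mV.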